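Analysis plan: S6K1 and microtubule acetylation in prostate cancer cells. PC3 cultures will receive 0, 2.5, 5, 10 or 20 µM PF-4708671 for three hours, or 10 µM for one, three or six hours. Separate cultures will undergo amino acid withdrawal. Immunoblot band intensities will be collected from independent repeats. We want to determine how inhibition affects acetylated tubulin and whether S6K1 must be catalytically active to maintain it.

The intensities will arise from cells in which treatment changes several properties of S6K1 at once. Amino acid withdrawal suppresses mTORC1, reducing both kinase activity and Thr389 phosphorylation. PF-4708671 suppresses activity but increases phosphorylation at that residue. Grouping samples by phospho-S6 alone would therefore merge distinct states, and unchanged total S6K1 would not guarantee intact non-catalytic functions.

1. We will tabulate each treatment's expected effects on S6K1 amount, activity, phosphorylation and compartment. Our primary prediction is a dose- and time-dependent loss of acetylation with drug alone. The provisional rationale is depletion of dephosphorylated, cytoplasmic S6K1, possibly through movement into the nucleus.

2. Every dose and harvest will be paired with its own vehicle control. Withdrawal will be analyzed separately against fed cultures.

3. Each lysate will yield three ratios: phospho-S6/total S6, phospho-Thr389/total S6K1 and acetylated/total α-tubulin. The first will define successful inhibition. No sample will be excluded because the second rises.

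4. Acetylation fold change will equal the treated tubulin ratio divided by the control tubulin ratio within each repeat. We will report estimates with uncertainty and assume no effect size, since none is generally established.

5. We will assess the readouts jointly. The drug should give lower phospho-S6, higher phospho-Thr389 and lower acetylation. Withdrawal should give lower values for both phosphosites and higher acetylation. Departures will be reported, as prior support for the drug response is sparse.

6. S6K1 depletion and re-expression will serve as references, with possible S6K2 compensation considered. We expect the drug to resemble depletion.

7. A decrease alone will not be taken to show a catalytic requirement, because altered phosphorylation or off-target action could also produce it. Follow-up will comprise drug treatment of S6K1-deficient cells, nuclear and cytoplasmic fractionation, and rescue with kinase-dead, non-phosphorylatable and phosphomimetic constructs. Their outcomes are unknown.

Conclusions will not cover mTORC1 inhibitors, which reduce Thr389 phosphorylation, or other S6K1 inhibitors whose effect on that residue is unmeasured.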